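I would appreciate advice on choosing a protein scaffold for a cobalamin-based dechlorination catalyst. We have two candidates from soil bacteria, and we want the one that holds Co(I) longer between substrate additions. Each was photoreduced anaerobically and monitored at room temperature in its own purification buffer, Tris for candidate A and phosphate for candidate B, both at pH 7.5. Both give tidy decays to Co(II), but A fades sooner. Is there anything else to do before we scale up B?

Keep A in the running until you have measured both in the same buffer. At present you changed the protein and the solution together, and tidy curves cannot tell you which mattered. Tris accelerates anaerobic Co(I) loss in the B12 protein CarH. That is not established for your scaffolds, but it could be penalising A.

1. Exchange both completely into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and prepare a Tris sample of each as well.
2. Hold pH, ionic strength, temperature, degassing and photoreduction constant across all four.
3. Track the Co(I) band around 388 nm and the Co(II) band around 475 nm. Where an exponential fits, obtain k from A(t) = A∞ + ΔA·exp(−kt) and compare half-lives, ln(2)/k.
4. If Tris looks worse, add it back at several concentrations and look for a rising rate.
5. Verify Co(II) formation by EPR of samples frozen during the decay.

Choose from the matched results, quoting their conditions, and confirm the ranking in your process buffer. There is no conversion factor that would correct your existing Tris value.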